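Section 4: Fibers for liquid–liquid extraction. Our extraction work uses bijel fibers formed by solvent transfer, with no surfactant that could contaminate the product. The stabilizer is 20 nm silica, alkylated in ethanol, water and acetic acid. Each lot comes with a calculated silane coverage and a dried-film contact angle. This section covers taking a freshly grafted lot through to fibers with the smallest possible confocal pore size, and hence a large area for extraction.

1. Centrifuge and redisperse in water three times. This removes most of the reaction liquor but leaves the pH near 3.
2. **Titrate with 0.1 M NaOH to a measured pH of 7–8.** This step matters most. The last aqueous pH affects charge even in alcohol, and the more ionized particles give about tenfold finer pores, contrary to what adsorption barriers suggest. Avoid overshooting, because silica dissolves beyond pH 10.
3. Exchange into 2-propanol twice, ending at 30–40 wt% solids, so that the stock can supply a 16 wt% precursor.
4. Confirm near-primary particle size and slightly more negative electrophoretic mobility than an untitrated portion. Contact angle changes too little to approve a lot.
5. Cast several pH and coverage pairs, because their best values are linked. For dodecyl chains, begin with 13% at pH 8 and 17% at pH 7. These values rest on one silica and liquid system, so screen again for each extraction solvent.
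6. Measure pores across the whole radius, since a fine rim can conceal a coarse core.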